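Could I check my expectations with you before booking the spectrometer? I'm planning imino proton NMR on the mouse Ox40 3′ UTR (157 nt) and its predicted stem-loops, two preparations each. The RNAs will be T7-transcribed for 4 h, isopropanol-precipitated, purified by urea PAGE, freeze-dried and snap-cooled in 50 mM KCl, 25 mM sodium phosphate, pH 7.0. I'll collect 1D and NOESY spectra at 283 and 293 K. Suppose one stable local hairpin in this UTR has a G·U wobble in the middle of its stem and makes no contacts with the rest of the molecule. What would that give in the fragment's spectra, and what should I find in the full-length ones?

I only see an imino proton when it exchanges slowly with water. A mid-stem G·U protects two, G H1 and U H3, and holds them close together. Without that pair, I'd expect weak or missing signals and no intense NOE between them.

Could something mimic it? A U·U pair or another wobble could, but a sequential walk into the neighbouring pairs should distinguish them.

I also wonder whether snap-cooling could misfold the full-length RNA. A competing fold would have to capture much of the sample to erase the pattern. Rapid cooling favours stable local hairpins, which also form readily during transcription, so that seems unlikely here.

Size matters more. At roughly 50 kDa, lines will broaden and overlap, but the wobble cross-peak is among the strongest and lies in a fairly uncrowded region, so it should survive.

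In the fragment, I expect the G imino at roughly 10 to 11.5 ppm and the U at 11 to 12.5 ppm, joined by an intense NOESY cross-peak, with weaker contacts to flanking pairs. The full-length RNA should show that cross-peak at nearly identical shifts at matched temperature, though broader and possibly unresolved in 1D. Exchange will be slower at 283 K, while 293 K may give sharper lines.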